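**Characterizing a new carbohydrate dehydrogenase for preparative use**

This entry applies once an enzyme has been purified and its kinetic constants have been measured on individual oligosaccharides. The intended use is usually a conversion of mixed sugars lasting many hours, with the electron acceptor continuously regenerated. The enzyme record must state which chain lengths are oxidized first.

1. Run an equimolar mixture under the intended conditions, because separate assays can understate a preference for longer chains. How often they do is unknown.
2. Include single sugars at equal enzyme per reducing end, so that loading is comparable.
3. Sample triplicates repeatedly before completion, since exhaustion conceals preferences.
4. Quantify each sugar and acid and check their sum, because hydrolysis can imitate selectivity.
5. Record ln(1 − fA)/ln(1 − fB), where f is the fraction converted in the mixture. Comparing this with the kcat/KM ratio tests whether the constants predict the process.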